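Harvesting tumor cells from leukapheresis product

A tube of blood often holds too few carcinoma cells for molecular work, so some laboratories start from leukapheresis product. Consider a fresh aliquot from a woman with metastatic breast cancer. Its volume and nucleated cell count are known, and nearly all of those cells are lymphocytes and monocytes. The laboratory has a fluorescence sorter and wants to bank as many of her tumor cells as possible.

Removing everything that bears CD45 seems efficient, but some circulating tumor cells carry this protein, which they can acquire from leukocyte vesicles. A CD45-negative gate discards them, and depletion beads risk the same loss. Proceed as follows.

1. Stain CD3, CD14, CD16, CD19, CD20 and CD56 in one lineage channel, omitting any marker the tumor itself expresses. Give CD45, EpCAM, viability and nuclear stains their own channels.
2. Select live, nucleated singlets, including leukocyte-sized ones.
3. Set the EpCAM threshold with fully stained healthy donor material and fluorescence-minus-one controls.
4. Collect lineage-negative, EpCAM-positive cells, using CD45 only to divide them into two retained fractions.
5. Collect lineage-positive, EpCAM-positive events separately, because tumor cells can also carry CD3, CD14 or CD16.
6. Image that third fraction before accepting or rejecting it, and inspect the CD45-positive fraction for doublets. Ideally, confirm copy-number alterations against the patient's leukocytes.

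The supporting evidence is limited and comes from blood, so measure yield and background for each fraction in leukapheresis material. EpCAM-negative cells and clusters will still be missed.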